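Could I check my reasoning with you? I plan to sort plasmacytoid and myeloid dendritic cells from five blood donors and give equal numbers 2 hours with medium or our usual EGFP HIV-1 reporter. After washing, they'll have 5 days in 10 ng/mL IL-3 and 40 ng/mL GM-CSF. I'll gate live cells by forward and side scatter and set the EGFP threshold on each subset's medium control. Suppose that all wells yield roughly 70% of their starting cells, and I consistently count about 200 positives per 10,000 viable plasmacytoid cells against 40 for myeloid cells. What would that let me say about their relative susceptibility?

You could say that plasmacytoid cells are about five times as susceptible to productive infection by this reporter under your conditions, with 2% positive against 0.4% at day five.

My first thought is whether counting only survivors could create that gap. But both subsets return about 70% of their input, with or without virus, so neither is surviving culture worse. Per 10,000 cells plated, you recover about 140 positive plasmacytoid cells and 28 positive myeloid cells, which is still fivefold. To erase that, you would have to lose about four in five infected myeloid cells on top of ordinary attrition, while infected plasmacytoid cells were spared. Total yields can't strictly exclude selective loss of so few cells, but nothing here points to it, and I wouldn't change the interpretation.

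Setting the threshold on each subset's own medium control handles their different autofluorescence, and consistency across five donors makes the difference convincing. I'd report the paired percentages and the ratio for each donor, with the recoveries alongside.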